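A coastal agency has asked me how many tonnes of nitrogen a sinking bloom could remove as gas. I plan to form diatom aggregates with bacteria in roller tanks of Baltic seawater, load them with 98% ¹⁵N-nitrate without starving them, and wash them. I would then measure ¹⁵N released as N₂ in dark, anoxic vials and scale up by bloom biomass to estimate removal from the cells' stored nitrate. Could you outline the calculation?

Diatom aggregates loaded without starvation fall well short of the tracer's enrichment, so scaling up the label alone would understate your tonnage.

For each loading, wash three time-zero samples in nitrate-free NaCl solution of matching salinity. Determine f, the stored ¹⁵N-nitrate (cadmium/sulfamic acid assay) divided by total stored nitrate (NOx analyzer). Count the excess ¹⁵N atoms in N₂, one for mass 29 and two for mass 30, and divide by f. Convert that corrected amount to nitrogen mass per unit biomass, then multiply by bloom biomass for the agency's estimate.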